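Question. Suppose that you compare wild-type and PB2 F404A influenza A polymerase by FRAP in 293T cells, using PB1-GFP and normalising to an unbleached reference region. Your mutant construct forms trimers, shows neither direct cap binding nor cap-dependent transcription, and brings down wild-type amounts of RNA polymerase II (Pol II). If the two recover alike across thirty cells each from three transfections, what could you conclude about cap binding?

Model answer. Fading during imaging is the usual worry, but the reference region corrects for it.

The more substantial issue is that a single mutant stands in for the loss of a single activity. Shared structure can make a substitution damage other functions, inflating the apparent importance of its target. Thus a mutation meant to separate BRAF kinase dimers also weakens the binding of some drugs, exaggerating how much their effects need dimers. Similarly, PB2 F363A assembles properly but sheds Pol II, probably one reason that it diffuses about four times faster.

Such misattribution needs a second defect and a resulting change in mobility. Here Pol II association is intact and mobility is unchanged. Nor has the mutation simply failed: although F404A remains active in some laboratories, this construct lacks both cap binding and cap-dependent transcription.

The straightforward reading therefore stands. Cap binding is probably not a major determinant of the average mobility of the tagged polymerase in these cells.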